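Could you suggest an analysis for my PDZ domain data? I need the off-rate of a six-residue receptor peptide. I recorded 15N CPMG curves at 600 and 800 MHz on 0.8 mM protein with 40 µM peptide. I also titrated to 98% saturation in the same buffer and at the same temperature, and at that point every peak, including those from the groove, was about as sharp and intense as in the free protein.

Use the standard two-state fit. It becomes misleading when a complex interconverts among bound conformations, because the raised bound R2 makes an equal-R2 model underestimate the population and inflate Kd. The warning is binding-site peaks that stay weak near saturation. Your groove peaks are sharp there, so a common R2 is reasonable.

Fit the two fields together with the Bloch-McConnell equations. Let the bound fraction, pB, and the exchange rate, kex, vary globally. Give each residue one |Δω| in ppm and, at each field, one R2 shared by the free and bound states.

Next, calculate Kd = (1 − pB)(L/pB − P), using P = 800 µM and L = 40 µM. As a routine check, compare this with your titration Kd, allowing for concentration errors, and compare the fitted shift differences with the titration endpoints.

If they agree, report koff = (1 − pB)kex with its uncertainty, adding kon = koff/Kd if you need it. Nothing you describe calls for extra relaxation parameters or a third state.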